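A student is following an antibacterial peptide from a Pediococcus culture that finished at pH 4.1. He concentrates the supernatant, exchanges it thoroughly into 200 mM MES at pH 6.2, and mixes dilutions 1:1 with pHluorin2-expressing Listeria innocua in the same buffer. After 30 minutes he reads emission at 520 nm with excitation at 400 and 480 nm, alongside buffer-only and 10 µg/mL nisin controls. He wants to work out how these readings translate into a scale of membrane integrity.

The exchange into MES has removed the culture's lactic acid and put the peptide at assay pH. Raw, acidic supernatant carrying lactate can wipe out pHluorin2's excitation peaks and make their ratio meaningless, but these cells never encounter it. The standard two-wavelength calculation applies to the existing readings.

An intact cell keeps its cytoplasm more alkaline than the buffer. When its membrane becomes permeable, the internal pH falls toward 6.2, reducing excitation at 400 nm relative to 480 nm. Both signals scale with the amount of reporter, so taking R = F400/F480 cancels that amount.

The buffer-only control defines the intact end of the scale, and nisin defines the fully permeabilized end. The available span is thus Rbuffer − Rnisin, of which a sample retains R − Rnisin. Dividing gives:

percent intact = 100 × (R − Rnisin)/(Rbuffer − Rnisin).

This equals 100 for untreated cells and zero for complete permeabilization. The student can plot it against dilution and count values of 50% or less as active against this sensor.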